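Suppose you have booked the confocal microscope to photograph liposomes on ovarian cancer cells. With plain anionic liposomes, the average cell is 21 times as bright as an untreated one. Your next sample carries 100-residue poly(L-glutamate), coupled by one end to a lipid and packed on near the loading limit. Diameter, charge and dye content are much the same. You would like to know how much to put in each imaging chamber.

The light in those images comes from autofluorescence plus every liposome that has stuck to a cell or entered it. Plain liposomes already stick. Crowd their surface with end-anchored poly(L-glutamate) and you can lose about nine tenths of that association, probably because a hydrated brush hinders contact. Matching the charge won't protect you.

So keep the background and scale the rest: 1 + 0.1 × (21 − 1) gives just three times background. Prepare about ten times the lipid, plus enough for a pilot. Image grafted particles at 1, 3, 10 and 20 times the old dose beside plain ones at the old dose, with fixed settings. Subtract background, correct for brightness, and interpolate a dose that leaves the cells healthy and the glass clean.

If the signal levels off too low, try adsorbing the polymer over poly(L-arginine), which can raise association tenfold. These factors come from just one cell line, and grafting itself isn't always harmful: anchored hyaluronan can improve uptake in CD44-rich liver cancer cells. That is why every new coating gets a plain comparison chamber.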